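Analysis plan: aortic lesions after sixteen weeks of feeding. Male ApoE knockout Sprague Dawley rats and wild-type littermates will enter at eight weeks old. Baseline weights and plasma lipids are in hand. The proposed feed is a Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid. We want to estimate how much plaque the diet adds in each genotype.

A hasty analysis would treat early deaths as random dropouts, when this feed can kill every knockout within two weeks. Death is sudden, apparently from pulmonary edema, so weighing gives no dependable warning. Wild-type rats tolerate the feed for months and cannot establish its safety.

We will therefore use chow if mild root lesions suffice. Otherwise, a few knockouts will pilot a cholate-free Western diet for at least four weeks. Breathing and activity will be checked twice daily from day one, and lipids at baseline, around day five and weekly. Continued steep lipid rises will end feeding, and labored breathing will prompt euthanasia. Edema or fat emboli at prompt necropsy, including frozen Oil Red O sections, will disqualify the diet. Results differ among laboratories, so this pilot checks our own line, although later deaths remain possible.

The main study will retain chow groups of both genotypes. Each rat's endpoint will be 100 × stained plaque area / root area, averaged over ten sections about 180 µm apart. The primary contrast will be diet-fed versus chow-fed knockouts.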